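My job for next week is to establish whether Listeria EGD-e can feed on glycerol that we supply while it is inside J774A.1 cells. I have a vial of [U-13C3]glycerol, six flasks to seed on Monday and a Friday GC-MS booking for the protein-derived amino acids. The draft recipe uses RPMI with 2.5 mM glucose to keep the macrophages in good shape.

That glucose has to go during labelling. Even so little leaves both host and bacterial amino acids without label, and I'd wrongly decide that Listeria can't use glycerol. In glucose-free medium it labels clearly.

I'll grow the cells with glucose from Monday to Thursday, change to glucose-free RPMI plus 20 mM labelled glycerol right before infecting, and harvest six hours later, keeping host and bacterial protein apart. Withdrawal is hard on macrophages, so I'll follow their viability throughout. My write-up will call the result glycerol use in glucose-deprived cells.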